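Dear colleague,

Anyone building a lateral flow strip might suppose that a target with many repeated binding sites has room for every antibody. Even so, a generous dose of detector antibody can weaken the test line when the capture antibody recognises the same site, probably by occupying those sites first. More generally, whatever one binder holds is withheld from another. That brings me to your plan.

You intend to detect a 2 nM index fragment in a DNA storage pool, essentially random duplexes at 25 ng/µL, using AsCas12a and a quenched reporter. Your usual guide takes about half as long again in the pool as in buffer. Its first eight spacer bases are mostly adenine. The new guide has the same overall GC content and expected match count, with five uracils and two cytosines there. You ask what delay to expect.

The enzyme is your limited stock of binding sites, and the pool, like the detector, gets to it first. Every pause at a PAM with a matching seed postpones finding the index. Unlike the strip maker, you cannot reduce the competitor without diluting your target too. If you carry over your old allowance, you will probably underestimate the delay and may call the index missing.

Expect a severalfold slowdown. Guides facing equally many decoys are delayed very unequally: purine-rich, low-GC seeds like your old one tend to fare best, and uracil-rich seeds worst. Extra wobble pairing with decoys might contribute, but that is unproven. Look for another site whose eight seed bases include at least five purines, mainly adenines. Then run both candidates in triplicate, with and without pool, subtract no-target controls, and choose by time to half plateau in the pool.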